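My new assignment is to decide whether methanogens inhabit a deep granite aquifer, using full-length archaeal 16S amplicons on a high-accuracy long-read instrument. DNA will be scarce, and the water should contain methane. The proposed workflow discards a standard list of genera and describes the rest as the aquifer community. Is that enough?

Longer reads will not establish origin, and the list passes anything it doesn't name. Subsurface extraction blanks yield methanogens too. These might be laboratory contaminants or might be carryover from real samples.

I need extraction and no-template blanks, sequenced even if bandless, using the aquifer samples' reagent lots and full-length archaeal primers. I'll take field blanks too, then compare exact variants and counts before discarding anything. With comparable representation in blanks, or no suitable controls, I'll withhold the claim despite the methane. I'll name as probable residents only recurring variants absent from every control.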